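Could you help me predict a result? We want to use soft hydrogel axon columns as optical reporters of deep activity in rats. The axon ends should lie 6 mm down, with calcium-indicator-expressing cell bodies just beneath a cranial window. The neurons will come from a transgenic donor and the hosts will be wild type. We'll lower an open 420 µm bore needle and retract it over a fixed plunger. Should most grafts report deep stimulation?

You needn't fear confusing host calcium signals with graft signals, since only donor cells carry the indicator. What limits my prediction is that the carrier is open while it moves forward. Yielding material does not all part around a hollow tip. Some can move into it and shove the contents backwards.

For you, that means brain pushing the axon ends up towards their cell bodies while the plunger blocks escape. You could see bright somata under the window with axons that no longer reach the target. Expect a risk of too few responders, or responses to shallower tissue, which could make a workable reporter look useless. The evidence is too thin to give a percentage.

The fixed plunger protects only the release, so add a sheath for the descent. Use close-fitting polymer tubing with a heat-sealed end, trimmed to 0.5 mm and slit three times along the tube's axis. Rehearse in gel until it enters intact and opens with a gentle pull. Load the column axon end nearest the tip and slide on the sterile sheath. At 6 mm, secure the needle, lift the sheath with forceps to rupture the seal, and then raise both while the plunger stays put.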